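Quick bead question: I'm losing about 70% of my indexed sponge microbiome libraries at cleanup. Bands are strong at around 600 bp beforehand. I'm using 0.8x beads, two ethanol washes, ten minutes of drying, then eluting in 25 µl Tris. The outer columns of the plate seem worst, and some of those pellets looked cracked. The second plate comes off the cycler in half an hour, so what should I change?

Cut the drying to two or three minutes. Cracked pellets in the outer columns point to overdrying, which makes DNA hard to elute. After the last wash, remove leftover ethanol with a P10 and add Tris as soon as the pellets turn from glossy to matt, outer columns first. Working on three or four columns at a time helps.

Elute off the magnet, pipette until no flakes remain, and wait five minutes before separating. If any pellets crack, give them ten minutes at 37 °C with extra mixing.

While the cycler finishes, make fresh 80% ethanol, since weak ethanol washes DNA away, and bring the beads to room temperature and vortex them well. Keep 0.8x, which suits 600 bp, and allow five minutes for binding.

Try one column first, saving its binding supernatant, and run equivalent fractions of input and eluate on a gel. If recovery is still poor, add more beads to that supernatant and clean it up. Getting product back means binding failed, so check your volumes and try another bottle. The remaining reactions can wait at 4 °C.

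If you still have the first plate's beads, elute them again in warm Tris, as much of the missing library may still be there.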